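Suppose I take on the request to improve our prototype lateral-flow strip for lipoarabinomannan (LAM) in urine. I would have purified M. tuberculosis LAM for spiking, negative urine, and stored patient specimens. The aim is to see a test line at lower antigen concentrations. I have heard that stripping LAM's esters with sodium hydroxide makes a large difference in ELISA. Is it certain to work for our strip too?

No, though it deserves a test. What I can count on is that purified, culture-derived LAM in buffer saturates a CS35/A194-01 sandwich ELISA at about eight- to tenfold lower concentration after deacylation. Format matters, since the same treatment sharply reduces the CS35 signal from LAM coated on polystyrene. I would be changing both format and matrix, and asking about the detection limit instead of saturation.

First I will check whether either strip antibody needs the anchor's fatty acids or an ester-containing epitope. If so, the LAM stays native.

Otherwise I will treat purified LAM with 0.25 N NaOH, initially for two hours at 37 °C, then neutralize and desalt. After matching it to a mock-treated portion by recovered carbohydrate, I will titrate both into negative urine and run replicate strips, including blanks, down past the last visible line.

If that looks promising, I will compare treated and mock-treated patient specimens, whose LAM may carry a different load of esters. I will add the step only if it improves detection on our strips with those specimens.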